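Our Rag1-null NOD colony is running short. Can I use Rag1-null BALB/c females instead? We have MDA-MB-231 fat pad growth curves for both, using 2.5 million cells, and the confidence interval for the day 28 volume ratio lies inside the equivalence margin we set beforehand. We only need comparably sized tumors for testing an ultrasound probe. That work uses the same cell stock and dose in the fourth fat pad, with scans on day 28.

A hasty sign-off saying that background does not matter would overstate your result, since hosts that match in the fat pad can differ in the flank. That becomes a problem when a null is carried to another site or turned into a general claim. Your scans use the very site, dose and time you already measured, and size is all you need. Go ahead with BALB/c under your usual protocol, with no flank groups. Record the volume ratio and its interval as supporting equivalent fat pad tumor size under those conditions.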